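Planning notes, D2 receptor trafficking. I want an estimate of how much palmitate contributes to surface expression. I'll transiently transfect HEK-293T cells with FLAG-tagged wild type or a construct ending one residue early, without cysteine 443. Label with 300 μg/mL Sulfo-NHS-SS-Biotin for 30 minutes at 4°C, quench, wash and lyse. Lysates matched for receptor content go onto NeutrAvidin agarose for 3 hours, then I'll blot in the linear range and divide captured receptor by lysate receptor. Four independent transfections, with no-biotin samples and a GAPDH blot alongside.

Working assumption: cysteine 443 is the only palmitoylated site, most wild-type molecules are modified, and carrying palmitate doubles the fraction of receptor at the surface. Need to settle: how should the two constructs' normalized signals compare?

Let's start with what the division gives us. The reagent labels exposed amines on intact, cold cells, so captured receptor over lysate receptor is the surface fraction multiplied by a labeling and recovery efficiency. Both constructs have the same extracellular sequence, so that efficiency should cancel. Differences in total expression or stability are handled by the denominator.

Now call the surface fraction without palmitate s, and the modified share of wild type p. The mutant gives s, while wild type gives 2sp + s(1 − p), or s(1 + p). Mutant over wild type is therefore 1/(1 + p).

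Could removing the residue do something beyond removing palmitate? We do move the terminal carboxylate and might disturb a partner that recognizes the tail. But we lose just one residue at the end of helix 8, leaving its hydrophobic core and the transmembrane bundle intact. To erase the predicted difference, that change would have to nearly double surface expression by itself. To mimic it, it would have to nearly halve it. A smaller contribution is more plausible, and a C443A construct would be a useful follow-up for refining the attribution.

We could also compress the difference by labeling internal receptor in leaky cells. Cold labeling and quenching make that unlikely to be large, and GAPDH in the captured fraction would reveal it.

So, under our assumption, the deletion construct should give a little over half the wild-type normalized signal. With roughly 70 to 100% of wild type modified, we expect a ratio of 0.5 to 0.6, making wild type about 1.7 to 2 times higher.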